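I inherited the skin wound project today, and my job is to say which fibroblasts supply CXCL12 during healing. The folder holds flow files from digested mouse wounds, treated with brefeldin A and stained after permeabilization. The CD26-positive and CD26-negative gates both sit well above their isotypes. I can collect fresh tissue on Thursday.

I cannot assign production from these files, because either population might be carrying CXCL12 made elsewhere. That coating would survive brefeldin A and stain specifically, so the isotypes settle nothing.

On Thursday I need matched aliquots, one stained cold and intact before fixation and permeabilization, and one stained afterward. After removing each one's background, I will subtract the surface median from the total median for a rough internal estimate. I also need qPCR on both sorted populations, since cells can internalize chemokine. I will name producers only where internal protein and transcript agree.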